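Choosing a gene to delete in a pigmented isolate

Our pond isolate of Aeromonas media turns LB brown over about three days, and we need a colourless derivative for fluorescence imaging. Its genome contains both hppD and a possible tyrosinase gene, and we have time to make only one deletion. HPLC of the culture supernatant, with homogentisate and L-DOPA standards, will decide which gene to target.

Most people would inject dark broth, but free homogentisate can be almost gone while darkening continues, which points you towards the wrong gene.

1. Time the first browning in a pilot flask, because colour lags behind the precursor.
2. Collect fresh cultures at that first tint, because half a day either way can cost most of the signal.
3. Add samples within 12 hours on each side, since this timing rests mainly on one strain.
4. Clarify, acidify and freeze each immediately to slow oxidation. If homogentisate appears, target *hppD*, even when L-DOPA is also present.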